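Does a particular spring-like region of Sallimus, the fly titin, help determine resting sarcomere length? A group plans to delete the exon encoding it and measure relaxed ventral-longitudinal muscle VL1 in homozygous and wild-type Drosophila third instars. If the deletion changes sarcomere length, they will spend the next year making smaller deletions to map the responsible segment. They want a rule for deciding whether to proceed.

Estimate what larval size alone would do before committing to the mapping. Sarcomere length tracks size, very probably within one third-instar collection too, although agreement between laboratories is incomplete.

Approximate sarcomere length as S = a + bF + g, where F is fibre length and g is the deletion's additional effect, zero in controls. Subtracting group means gives ΔS = bΔF + g. The raw difference therefore represents g only when bΔF is negligible.

Obtain b from about 20 identically dissected wild-type third instars spanning many sizes, and ΔF from age-matched, non-Tubby groups. Unless bΔF is clearly unimportant, select a shared fibre-length band that makes it small. If the deletion itself changes F, first try fitting the equation to both groups. This correction has yet to be validated and can absorb real effects when altered sarcomeres change F, so report both ΔS and g.

Why would bigger larvae have longer sarcomeres? Growth may raise the tension on Sallimus, whose length helps set sarcomere length. That is a hypothesis, and age could be responsible instead.

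Proceed with mapping if the difference clearly exceeds what size predicts, and otherwise treat the exon's role as unresolved.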